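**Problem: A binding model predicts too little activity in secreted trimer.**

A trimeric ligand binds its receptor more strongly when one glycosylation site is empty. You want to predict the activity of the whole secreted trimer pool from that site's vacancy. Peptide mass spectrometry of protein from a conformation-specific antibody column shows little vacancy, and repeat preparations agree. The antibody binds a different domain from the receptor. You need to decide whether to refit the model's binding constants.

**Cause to check:** Occupancy data describe only the molecules that the purification recovered. An antibody that depends on conformation or glycans recovers a subpopulation, which may differ in any domain. Occupancy can come out around 20 percentage points or more too high, so an input of 10% vacancy might stand for 30% or more. Repeat preparations share the error, and refitting would bury it in your constants.

**Remedy:**

1. Confirm which population the model describes. If you will only ever use antibody-purified ligand, keep the existing occupancy.
2. For the whole pool, express a tagged ligand in at least two independent productions. Split each harvest between antibody capture and tag capture.
3. Run the tag eluate through size exclusion and keep the trimer peak, since the tag also recovers monomers and dimers. Verify it on a native gel. Correct size does not prove native folding.
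4. Digest and analyze both portions identically. Calculate occupancy as G/(G + U), where G and U are the glycosylated and unglycosylated peptide signals.
5. Compare the difference between routes with the variation between productions, one site at a time. A protein-wide average can hide the few sites that shift.
6. Enter one minus the tag-route occupancy as the model's vacancy, and label every value with its route. Only then reconsider the constants.

**Cross-check:** Analyze the trimers in the antibody flow-through. If a fraction f of trimers was captured, overall occupancy should equal f × bound occupancy + (1 − f) × unbound occupancy.

**Limits:** The evidence for this effect is slim, so do not apply a standard offset. An antibody obstructed by a glycan could bias the result the other way. Without new material, restrict the prediction to the captured fraction and state that vacancy in the full pool may be much higher. Neither route sees protein degraded before secretion.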